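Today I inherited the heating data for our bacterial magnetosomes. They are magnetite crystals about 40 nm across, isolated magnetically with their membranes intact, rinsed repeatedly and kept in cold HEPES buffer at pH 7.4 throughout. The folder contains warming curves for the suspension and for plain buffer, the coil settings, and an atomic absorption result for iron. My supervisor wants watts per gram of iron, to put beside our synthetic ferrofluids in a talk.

The atomic absorption value is the denominator to use. What I have to ask of any such number is whether much of the iron it counts could be in a form that does not heat. That happens in ferrofluids stabilized with hot, strong citric acid, which eats into the oxide and leaves soluble iron and paramagnetic debris in the liquid. For those, the particle mass has to come from a magnetization curve of the finished fluid.

Our crystals have spent their time inside membranes in cold, nearly neutral buffer. They had no etching step, and the rinses will have carried off soluble iron from the cells. I can reasonably treat the measured iron as magnetite iron.

That leaves a routine calculation. First I correct the warming rate for the buffer background and for losses to the surroundings. Then specific loss power = sample heat capacity × corrected rate/(iron concentration × heated volume), with the iron mass in grams. The slide needs the field strength and frequency too, since a comparison with other samples is only fair at matching settings.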